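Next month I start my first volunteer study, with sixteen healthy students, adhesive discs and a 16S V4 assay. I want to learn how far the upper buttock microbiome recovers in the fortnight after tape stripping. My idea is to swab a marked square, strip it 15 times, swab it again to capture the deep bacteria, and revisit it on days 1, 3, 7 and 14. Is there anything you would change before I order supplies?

Your second swab is the main thing to change. Fifteen strips make a suitable wound but typically leave no detectable bacterial DNA, so you would probably measure recovery against contaminants. Collect the deep bacteria at about 10 strips instead. You do need them, because healing skin tends to resemble that layer by day 14.

1. Try your discs at 0, 5, 10 and 15 strips, and use qPCR to find the deepest level consistently above blanks. Labs get mixed results, so don't skip this.
2. Mark three 2 cm² squares on the left buttock. Leave one intact and strip the others 5 and 10 times, or as your pilot indicates.
3. Sample each once, immediately, using a moistened swab and about 50 firm strokes. Verify that each yields more than air-exposed swabs.
4. Strip four unswabbed squares on the right buttock 15 times. Use one per visit, so sampling cannot disturb later regrowth.
5. Plot weighted UniFrac distances to each student's own surface and deep baselines, and report both curves.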